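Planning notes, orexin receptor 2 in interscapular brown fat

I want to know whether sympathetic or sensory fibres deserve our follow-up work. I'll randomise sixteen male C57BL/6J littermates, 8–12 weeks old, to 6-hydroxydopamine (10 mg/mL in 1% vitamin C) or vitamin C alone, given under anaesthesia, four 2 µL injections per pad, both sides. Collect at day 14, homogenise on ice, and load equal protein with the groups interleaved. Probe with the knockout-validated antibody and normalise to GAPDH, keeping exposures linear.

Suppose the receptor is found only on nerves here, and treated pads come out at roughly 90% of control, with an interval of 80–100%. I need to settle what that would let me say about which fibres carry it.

Let's follow a sympathetic terminal in the pad. Within minutes of injection, its noradrenaline transporter starts concentrating 6-hydroxydopamine, which vitamin C has protected from oxidation. Over hours it suffers oxidative damage, and over days it degenerates and its proteins are cleared. A neighbouring sensory fibre lacks that uptake route and is largely spared. By day 14, regrowth should be limited, and homogenising on ice preserves that state.

Could enough terminals escape to fool us? We deliver 80 µg per pad across four sites, a substantial dose for such a small tissue, so a rough loss of 60–90% is reasonable. If sympathetic fibres carried most of the receptor, a 10% fall would require us to destroy less than a fifth of them. Even the bottom of our interval would require less than 40%. Patchy survival is likely, but failure on that scale is unlikely with fresh solution.

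Now let's follow the surviving tissue through those two weeks. Adipocytes lose their sympathetic drive, store lipid and shed some protein, while sensory fibres may sprout. Either could raise receptor signal relative to GAPDH. However, if half the receptor were sympathetic and we removed 80% of that, we would need a 1.5-fold inflation to reach 90%. Modest compensation is more likely, which would blur our estimate without reversing it.

We could therefore say that most of the receptor lies on fibres resistant to 6-hydroxydopamine, most likely sensory ones, and prioritise those for follow-up. With the assumed lesion, the sympathetic share is roughly 10–20%, with the interval allowing anything from none to about a third. We should blot the same lysates for tyrosine hydroxylase to document the lesion, and record total protein per pad. Sensory identity remains an inference by elimination, so co-staining with CGRP is the natural next step.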